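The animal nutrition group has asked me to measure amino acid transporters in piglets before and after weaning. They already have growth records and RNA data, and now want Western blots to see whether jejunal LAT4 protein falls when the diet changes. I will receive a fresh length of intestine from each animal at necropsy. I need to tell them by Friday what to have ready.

A transporter blot starts with epithelium taken from a tube full of digestive enzymes, so the signal reflects both what the piglet made and what my handling spared. My instinct is to scrape and freeze immediately. However, that can ruin mouse LAT4, probably by tearing cells open while proteases are still around them. I would rather spend the extra time lifting off intact villi.

I'll ask for ice, a cold rotator, a chilled centrifuge, and PBS free of calcium and magnesium, plus protease and phosphatase inhibitors. I'll open each segment, ease off the mucus, and shake small pieces through three 20 mL washes. Next come 30 minutes of slow rotation in 2 mM EDTA. In fresh PBS, I'll try five gentle inversions, then another change of buffer and 15 hard ones. Fractions containing villi get pelleted and rinsed before sonication and membrane recovery.

I don't know how well this transfers to pigs. I'll use spare tissue to tune the shaking and confirm that the antibody detects a full-length band. My results won't cover crypts.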